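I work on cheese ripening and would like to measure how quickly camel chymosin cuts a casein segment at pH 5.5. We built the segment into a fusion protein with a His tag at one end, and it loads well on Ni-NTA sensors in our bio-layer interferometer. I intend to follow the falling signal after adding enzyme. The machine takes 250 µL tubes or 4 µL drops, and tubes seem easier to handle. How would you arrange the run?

Put both the final wash and the chymosin reaction in 4 µL drops. At pH 5.5, tagged substrate leaches off Ni-NTA in a tube and inflates the apparent cleavage rate, but in a drop that net loss essentially stops. After loading, wash for 60 seconds in a tube without waiting for a plateau. Give it 30 seconds in a fresh drop, where it should level, then swap in enzyme and fit roughly seconds 2 to 10. Don't subtract the tube drift. Evidence across buffers is thin, so confirm that an enzyme-free drop stays flat.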